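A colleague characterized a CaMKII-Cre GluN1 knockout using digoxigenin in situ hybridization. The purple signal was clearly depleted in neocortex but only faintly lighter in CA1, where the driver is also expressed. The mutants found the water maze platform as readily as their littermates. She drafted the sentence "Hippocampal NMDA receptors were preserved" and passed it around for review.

Chromogenic signal does not scale with the number of expressing cells. Stained neurons probably mask unstained neighbors, so CA1 can look almost normal with roughly half its cells lacking NMDA currents, and the remainder may suffice for the maze. Her sentence therefore needs recordings. She should voltage-clamp mutant and floxed control neurons in magnesium-free solution with glycine and GABA blockers, add NBQX, and score each synaptically active cell for surviving slow events that D-AP5 abolishes. The fraction without them estimates the loss. Until then, she should report slightly reduced mRNA, consistent with mosaic deletion.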